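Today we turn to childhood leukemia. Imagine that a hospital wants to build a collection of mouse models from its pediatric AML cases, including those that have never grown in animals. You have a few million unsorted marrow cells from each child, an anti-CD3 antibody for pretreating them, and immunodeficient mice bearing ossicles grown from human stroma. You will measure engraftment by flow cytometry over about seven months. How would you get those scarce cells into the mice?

Most people would add the antibody, OKT3, and inject straight into the ossicle to avoid homing losses. The flaw is that local delivery can let donor T cells escape that pretreatment. With a slow leukemia, graft-versus-host disease may end the experiment before a graft appears. One untested explanation is that coated T cells are removed more readily from the circulation than from a niche.

So use the vein. Circulating AML cells colonize established ossicles about as well, and you need no irradiation. Give the ossicles 4–8 weeks to develop. Incubate the cells with 1 µg OKT3 per million for 15–30 minutes, skip the wash, and inject 0.4–1.0 million per mouse. Watch the animals' weight, and count human T cells and myeloid cells separately each month. At harvest, examine every ossicle, because blood can miss a weak graft.

If you must inject locally, physically remove the T cells first. This advice rests on few samples, and laboratories report mixed results, so test it on your own poorly growing pediatric cases before spending the collection.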